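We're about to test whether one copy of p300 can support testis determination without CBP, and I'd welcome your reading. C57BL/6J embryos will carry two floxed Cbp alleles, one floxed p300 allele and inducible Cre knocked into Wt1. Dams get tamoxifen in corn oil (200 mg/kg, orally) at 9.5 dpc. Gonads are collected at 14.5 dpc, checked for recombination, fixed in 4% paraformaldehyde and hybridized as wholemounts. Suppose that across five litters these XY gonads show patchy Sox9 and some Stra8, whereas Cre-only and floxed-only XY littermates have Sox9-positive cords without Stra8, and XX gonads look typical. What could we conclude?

The Cre knock-in disrupts one copy of Wt1, itself a testis-determining gene, and C57BL/6J is particularly sensitive to XY sex reversal. If that combination, Cre activity or tamoxifen were enough to cause the phenotype, though, your Cre-only XY littermates would show it too. They share all of these and make Sox9-positive cords without Stra8. The normal floxed-only gonads likewise clear the unrecombined alleles.

With recombination confirmed, you could conclude that, on this background, one copy of p300 is insufficient for complete testis determination when CBP is deleted from Wt1-expressing somatic cells. Patchy Sox9 means that Sertoli fate was established or maintained in only part of the gonad. Stra8 at 14.5 dpc indicates that some germ cells are initiating meiosis, as they would in an ovary. Together these point to partial XY sex reversal, consistent with ovotestes. Any cells that escaped recombination would tend to soften that phenotype. The typical XX gonads suggest that early ovarian development, as judged by these markers, tolerates the same reduction.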